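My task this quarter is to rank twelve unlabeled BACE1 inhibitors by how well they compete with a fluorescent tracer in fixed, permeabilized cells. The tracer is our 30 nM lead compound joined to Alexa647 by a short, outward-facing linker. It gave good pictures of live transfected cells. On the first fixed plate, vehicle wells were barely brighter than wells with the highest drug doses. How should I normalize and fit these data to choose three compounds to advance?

Competition data describe your compounds only when the tracer occupies the target, and a small tracer's affinity depends on its dye. The fluorophore makes up about half the molecule, so an outward-facing linker does not guarantee that the lead's potency survives. Alexa647 can yield a conjugate about a hundredfold weaker than a rhodamine does, adequate for live transfected cells but useless after fixation. Normalizing your present plate would mostly magnify noise.

First, rebuild the tracer with Alexa488, accepting some extra autofluorescence. Keep Alexa568 in reserve, as it may be more prone to nonspecific protein contacts. Support for this order comes from just one inhibitor scaffold, so verify it on yours.

Next, run the lead and both tracers through one enzyme assay, with tracer-only wells to expose optical interference. Check binding independently, for instance through the appearance of a slow component in fluorescence correlation spectroscopy when enzyme is added.

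Use c/(c + Kd) to estimate occupancy at free tracer concentration c. A tracer at ten times its Kd fills about 91% of sites, whereas one at a quarter of its Kd fills 20% before any wash. An IC50 is only an approximate stand-in here.

Then establish staining with your exact plate fixation. Begin at 100 to 300 nM for 15 minutes at room temperature in pH 7.4 buffer, and titrate for contrast. Include unfixed wells. If only they stain, try performing the competition and labeling before fixing. Require loss of signal both after preincubation with about 2 µM unlabeled lead and in knockout or active-site mutant cells.

Finally, repeat the twelve dose series at one tracer concentration. Calculate the remaining specific signal as (sample − blocked)/(vehicle − blocked), fit the competition curves, and rank their midpoints. Those values depend on tracer affinity and concentration, so choose your three compounds from measurements made under identical conditions.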